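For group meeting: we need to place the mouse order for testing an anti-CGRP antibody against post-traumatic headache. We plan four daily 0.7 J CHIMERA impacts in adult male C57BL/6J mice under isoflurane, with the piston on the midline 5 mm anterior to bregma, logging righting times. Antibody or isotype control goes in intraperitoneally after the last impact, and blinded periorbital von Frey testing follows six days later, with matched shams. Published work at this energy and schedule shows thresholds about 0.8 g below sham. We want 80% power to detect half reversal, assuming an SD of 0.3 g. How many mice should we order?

The arithmetic is quick. Half reversal is 0.4 g, which against an SD of 0.3 g needs ten mice per group for 80% power in a two-sided test at 5%. Injury or sham crossed with antibody or isotype makes forty. What we have to settle is whether the borrowed 0.8 g deficit describes our experiment.

Repeated isoflurane can alter sensitivity, but our shams receive it too, and testing comes six days later. The antibody should persist over that interval, and its poor brain entry is acceptable because the meninges and trigeminal ganglion are accessible. Dosing after the last impact might miss some early sensitization, but that is part of the treatment question we chose to ask.

The piston needs a closer look, because it strikes skin and bone as well as accelerating the head. Five millimetres ahead of bregma in a mouse is around the junction of the frontal and nasal bones, roughly between the eyes. That is where we will apply the filaments. Four blows there risk bruising, fracture or damage to the ophthalmic nerve branches supplying that skin. We could then measure local tenderness, or numbness, and call it headache. CGRP also contributes to pain in injured tissue, so even a successful reversal would be ambiguous. Shams have no such wound, and righting times would not reveal one. Moving the strike forward also changes how the head moves, so matching the published energy and schedule does not guarantee the published deficit. Extra animals would fix none of this.

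We should move the piston back to the usual vertex position near bregma and order 44 mice, eleven per group, allowing one loss in each. Before starting, we should confirm that this position matches the work behind our 0.8 g estimate, and use an inked piston on a cadaver to see that contact clears the periorbital skin. We are confident that the forward site risks confounding the readout, and reasonably confident in the number, provided the SD holds.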